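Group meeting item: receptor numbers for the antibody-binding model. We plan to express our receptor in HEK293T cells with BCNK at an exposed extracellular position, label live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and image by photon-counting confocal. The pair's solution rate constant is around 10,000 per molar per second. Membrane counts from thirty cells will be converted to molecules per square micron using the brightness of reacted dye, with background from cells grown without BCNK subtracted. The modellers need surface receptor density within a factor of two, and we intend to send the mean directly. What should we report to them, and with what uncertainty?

What do the photons count? They count attached dye. That equals receptor number only if nearly every surface receptor gets labelled.

Does the arithmetic support that? Rate constant times concentration times 300 seconds gives 4.5, or about 99 percent completion. If ice slows the reaction threefold, I still get nearly 80 percent. Cold alone would probably fit within a factor of two. It also limits internalisation. Is brightness a problem? Using reacted dye deals with tetrazine quenching, so I expect the remaining optical error to be modest.

What have I taken on trust, then? I have assumed that every receptor carries an intact BCN that reacts as it does in solution. But this strained alkyne spends many hours in cells and passes through the secretory pathway. It can be lost to side reactions, including thiol addition. A nominally exposed position may also be shielded by glycans or nearby protein. Some receptors could therefore stay dark however long you label.

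Would the controls show this? No. Cells without BCNK measure dye sticking, but say nothing about dark receptors. Thirty cells tighten the mean without touching that bias. Even a labelling plateau would only show that the reactive fraction was used up. Could BCNK in other proteins push the count upward? It could, though I expect less effect with an overexpressed receptor.

I think undercounting by more than twofold is a serious risk, though I cannot size it from these facts. Labs have had mixed results on whether live-cell labelling falls that far short. Report the mean as labelled receptor density, with its standard error and the spread between cells. Call it a probable lower bound on total density, without claiming twofold accuracy. Before the modellers fix that parameter, measure the labelled fraction on the same construct, using a saturating, calibrated fluorescent Fab against an extracellular epitope. Then divide by that fraction and carry its error into the final number.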